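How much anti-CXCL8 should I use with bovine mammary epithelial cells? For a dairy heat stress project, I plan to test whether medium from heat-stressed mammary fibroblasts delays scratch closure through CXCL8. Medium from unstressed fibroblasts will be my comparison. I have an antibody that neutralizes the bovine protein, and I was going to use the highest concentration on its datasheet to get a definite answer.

**Best answer:** Run your planned concentration and half of it in both media, with antibody-free and matched isotype wells. Read before the control closes, and judge recovery against unblocked control medium.

In human Swan-71 trophoblast scratches, too much antibody against CXCL8 and CCL2 hides a rescue and slows controls. Your bovine cells may or may not do the same.

Keep the planned dose if it rescues fully. If it does worse than half, or slows the control without rescuing, go lower before ruling out CXCL8.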